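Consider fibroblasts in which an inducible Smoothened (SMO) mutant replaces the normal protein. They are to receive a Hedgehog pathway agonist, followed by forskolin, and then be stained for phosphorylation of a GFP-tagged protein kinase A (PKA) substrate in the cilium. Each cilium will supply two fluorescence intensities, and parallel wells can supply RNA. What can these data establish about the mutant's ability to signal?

Begin with how the image arises. GFP tracks the amount of substrate, and the stain tracks its phosphorylated portion. Within a GFP-defined cilium, the useful quantity is therefore

R = (stain − surrounding stain background) / (GFP − surrounding GFP background).

Forskolin raises R, and agonist-treated wild-type SMO lowers it. R thus describes one artificial substrate under stimulation. Gli1 mRNA describes a transcriptional outcome further downstream.

To substitute one for the other, we would need every mutant that lowers R to induce Gli1. W622A/R632A/R633A breaks that rule, lowering R with no Gli1 induction. It might inhibit PKA too weakly for transcription, or disrupt another necessary step. The cause is unknown, but either way low R cannot prove activation, and absent Gli1 induction cannot prove lost suppression.

It follows that both must be measured, with and without agonist, beside null and wild-type cells, with ciliary SMO matched across expressing lines. Laboratories differ in their results, so verify the relationship in your cells. Once wild type separates from null, judge suppression from R and transcription from Gli1.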